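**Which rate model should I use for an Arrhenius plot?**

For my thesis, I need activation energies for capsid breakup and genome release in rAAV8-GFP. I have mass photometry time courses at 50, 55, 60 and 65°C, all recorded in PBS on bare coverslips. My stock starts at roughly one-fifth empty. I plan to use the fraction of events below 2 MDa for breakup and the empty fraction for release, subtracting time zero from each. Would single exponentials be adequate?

**Best answer:** Hold off on fitting, because neither quantity yet measures the process you have assigned to it.

The largest problem is that intact rAAV8 gives broad low-mass counts, apparently through fleeting contacts with bare glass. Above about 60°C, capsids containing VP1/VP2 become sticky and that background collapses, whereas VP3-only capsids go on unbinding. Your temperatures span this change, so your slope could reflect adhesion. Time zero is therefore the wrong baseline, and a buffer run cannot supply a background that needs capsids.

Work through these steps for each time course.

1. Export all events and view the complete histograms, including negative masses and untreated samples.
2. Choose capsid windows mirrored about zero and compute U = unbinding/(binding + unbinding). Freely reversible contact approaches 0.5, while firm attachment approaches zero.
3. Plot the 0 to 2 MDa and −2 to 0 MDa counts against U. If both move with it, suspect an artifact. Their difference is not an established measure of fragments either.
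4. Digest any genome-sized peak with nuclease, since real DNA can appear at 65°C. Look for fragments by sedimentation velocity at 230 and 260 nm. Treat the broad signal as background if nothing trails the capsids, and leave it unassigned if you cannot check.
5. Set a threshold for empty/(empty + full) at the mean plus three standard deviations of an independently verified full-only control. Your stock already contains empties, so faster loss of full particles would raise the ratio without creating any new ones. Use verified empty-free material, or count each population relative to spiked pBR322 on APTES-coated glass.
6. Run time points both digested and undigested, because an ejected genome can remain attached and register as full.
7. Quantify large aggregates from the absorbance lost on low-speed centrifugation. They can be a substantial loss that the photometer overlooks.

Then fit only the confirmed populations. Labs disagree on whether heating creates new empties, so establish that yours does before giving it a rate.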